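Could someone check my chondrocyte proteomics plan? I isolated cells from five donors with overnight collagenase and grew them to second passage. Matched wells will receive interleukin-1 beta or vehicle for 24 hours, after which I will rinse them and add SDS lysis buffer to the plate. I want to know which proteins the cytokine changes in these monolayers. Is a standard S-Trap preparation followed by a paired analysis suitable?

Yes, that plan suits your question. Collagenase isolation causes trouble when freshly released cells are taken to represent cells in the joint. They remain active during digestion and alter their proteins, so for that purpose one would lightly fix the cartilage first.

You are asking about the monolayers themselves, and you lyse them where they grow. No digestion separates the state you care about from the moment of lysis. Your cells also had to survive isolation to grow and respond to the cytokine, so fixing the tissue would have made the experiment impossible.

Rinse promptly with cold PBS to remove serum, and lyse in 5% SDS with 50 mM triethylammonium bicarbonate. Reduce, alkylate, acidify and digest with trypsin on the columns as usual. Harvest each donor's treated and control wells together, and randomize the injection order. Then compare log2 intensities within donors and adjust for multiple testing. You can interpret the differences as the response of cultured chondrocytes to interleukin-1 beta.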